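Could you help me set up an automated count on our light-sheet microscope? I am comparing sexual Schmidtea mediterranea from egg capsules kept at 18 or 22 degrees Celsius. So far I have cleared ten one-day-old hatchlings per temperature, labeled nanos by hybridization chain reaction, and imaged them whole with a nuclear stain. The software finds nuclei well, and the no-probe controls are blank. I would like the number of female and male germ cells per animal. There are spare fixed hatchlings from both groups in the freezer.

The usual pipeline would call every nanos-positive cell a germ cell, and it would make your female numbers roughly 2.5 times too high. At this age, around 60% of the nanos-positive cells on the ventral side near the brain lack piwi-1 and are probably somatic. They really contain the transcript, so neither blank controls nor a different microscope will reveal the mistake. You need to count cells that express both genes.

1. Stain your spare hatchlings for nanos and piwi-1, using different amplifiers and fluorophores, and include the nuclear stain. Keep both probes, since piwi-1 also labels neoblasts. Do not substitute klf4l, which misses nearly half of the female germ cells.
2. Image finely enough to separate adjacent cells. Draw an anteroventral mask for the female count and dorsolateral masks for the male count, leaving out the eyes.
3. Threshold each channel independently, and have the software require both signals around the same nucleus. Review its calls in single planes, because a projection or an oversized cell outline can borrow signal from a neighboring neoblast.
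4. Confirm that almost all dorsolateral nanos-positive cells pass the piwi-1 threshold, and that neoblasts are clear at the depth of the ventral mask. If either check fails, improve detection before rejecting any cells.
5. Export double-positive counts by animal and region, and compare temperatures using those values. Put cells with nanos alone in a separate column.

For the volumes you already have, multiply each regional nanos count by the double-positive fraction measured in spares from the same temperature, and estimate uncertainty from the variation among animals. If restaining fails, use 0.4 for female and 1.0 for male counts, labeled as estimates. Those defaults rest on limited evidence and apply only to one-day-old sexual animals. A shared factor also cannot show whether temperature changes the fraction, so your own measurement is much better.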